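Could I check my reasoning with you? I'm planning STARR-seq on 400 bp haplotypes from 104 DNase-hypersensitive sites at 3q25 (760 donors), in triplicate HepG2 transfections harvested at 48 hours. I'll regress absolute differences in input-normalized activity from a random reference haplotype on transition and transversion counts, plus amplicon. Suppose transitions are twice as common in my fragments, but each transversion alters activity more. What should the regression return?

Let's follow one fragment. It enters a HepG2 cell on a plasmid, reaches the nucleus, binds the available transcription factors and drives its own transcription. At 48 hours we count its RNA against its input DNA, so a common haplotype gets no activity bonus for being abundant.

Along the way, it experiences transfection stress and lacks its native chromatin. Could that setting, or this one locus, produce a peculiar transversion effect? Haplotypes of an amplicon share the same cells and nearly all their sequence, so general reporter effects are largely shared too. Reversing the ranking would require a strong bias tied to substitution class, which we have no reason to expect. The setting limits how widely we generalize, but your premise already concerns these fragments.

Now we compare our fragment with its reference. Two substitutions can partly cancel, and taking absolute differences turns noise into a positive baseline. Both can flatten the slopes. However, haplotypes spanning 400 bp will usually differ at only a few positions, and the amplicon terms absorb much of the baseline, so the ordering should survive.

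Finally, each coefficient estimates the change per additional substitution, holding the other count fixed. Having twice as many transitions gives us more information about their slope without making it steeper.

We should therefore get positive coefficients for both counts, with the transversion coefficient larger and probably less precisely estimated. Test the difference between the two coefficients directly. Transitions could still contribute more in total if each transversion has less than twice their effect.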